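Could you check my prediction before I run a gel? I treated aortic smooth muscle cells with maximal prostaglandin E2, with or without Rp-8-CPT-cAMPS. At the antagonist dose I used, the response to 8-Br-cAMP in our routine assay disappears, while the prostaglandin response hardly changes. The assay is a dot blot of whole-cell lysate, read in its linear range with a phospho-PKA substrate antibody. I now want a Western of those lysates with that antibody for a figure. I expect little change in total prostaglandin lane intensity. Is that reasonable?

Predicting a substantial drop on the Western would be a mistake here. Such a drop is worth expecting when the resistant response is a downstream function, such as calcium suppression. A function can run on one small, saturated PKA pool while phosphorylation falls elsewhere. Your routine assay, however, already sums phosphorylation across the cell, using the same lysates and antibody. No functional reserve separates the two measurements, so your prediction is reasonable.

Go ahead with the ordinary Western. Load equal protein from the basal, prostaglandin and analog samples, each with and without antagonist. Keep the exposure in the linear range, integrate each whole lane and normalize to total protein. Then calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist).

Expect a value near zero for prostaglandin and near one for the analog. Individual bands may depart from the total, and transfer efficiency can introduce small differences, but the overall pattern should follow your dot blot.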